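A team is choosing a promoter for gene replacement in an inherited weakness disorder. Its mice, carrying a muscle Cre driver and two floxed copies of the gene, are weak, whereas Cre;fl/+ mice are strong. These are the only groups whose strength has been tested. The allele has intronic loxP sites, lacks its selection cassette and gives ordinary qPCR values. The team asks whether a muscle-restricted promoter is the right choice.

**1. Only the weak mice carry two engineered copies in their nerves and other tissues. Why does this affect the choice?**

Such alleles can be almost null without Cre, despite ordinary qPCR values. Muscle-directed treatment could therefore miss the responsible tissue.

**2. What should be measured first?**

Compare strength, muscle histology and protein in Cre-negative fl/fl mice, age-matched wild types and both existing groups.

**3. Which outcome supports targeting muscle?**

Normal Cre-negative homozygotes support it. If they are weak, only additional weakness with Cre implicates muscle. Equal weakness leaves the target unknown, pending tissue-specific rescue or a sound allele.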